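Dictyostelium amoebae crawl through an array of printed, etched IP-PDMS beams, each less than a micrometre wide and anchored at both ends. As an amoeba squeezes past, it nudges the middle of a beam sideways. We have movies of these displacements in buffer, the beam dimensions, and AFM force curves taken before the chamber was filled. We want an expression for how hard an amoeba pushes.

Each displacement balances a submerged spring, so δ = F/k_wet. Multiplying by the air stiffness returns F × k_air/k_wet, potentially sixfold too much. Immersion causes that softening, while warming or two days in medium adds little.

Substituting a model without prestress also fails, since wet beams can be three to eight times stiffer than predicted, possibly through shrinkage tension.

Therefore, measure lateral midspan stiffness by AFM in buffer, confirm linearity over your displacements, and use F = k_wet × δ without model-based rescaling. These ratios rest on one design, so measure yours.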